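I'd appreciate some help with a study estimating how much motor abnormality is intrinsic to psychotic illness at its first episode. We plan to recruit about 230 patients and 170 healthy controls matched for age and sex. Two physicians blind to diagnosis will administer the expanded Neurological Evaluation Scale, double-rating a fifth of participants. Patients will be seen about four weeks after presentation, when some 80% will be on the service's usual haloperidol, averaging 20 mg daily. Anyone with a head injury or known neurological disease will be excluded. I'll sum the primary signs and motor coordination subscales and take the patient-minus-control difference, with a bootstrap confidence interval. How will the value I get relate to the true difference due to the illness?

Let's write the measured difference as the illness effect plus anything else that separates patients from controls. Here that includes haloperidol in 80% of patients and none of the controls. A daily 20 mg is several times the roughly 2 to 4 mg that already gives substantial D2 blockade in a first episode, and four weeks is ample time for parkinsonism to develop.

Now we look at what we're scoring. Tremor, rigidity and slowness directly affect or interfere with the primary signs and coordination items, including rapid alternating movements, finger-thumb opposition and tandem walking. For the bias to be negligible, these effects would have to be rare or mild, and at this dose we expect them to be common. As a rough illustration, a drug effect of half a standard deviation in treated patients adds 0.4 to our group difference, which could rival the illness effect.

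Could treatment offset this by improving attention and cooperation? It might a little, but probably not enough at this dose. Blinding and double-rating can't remove real drug-induced signs, and the bootstrap will simply put a narrow interval around the combined effect.

So we should expect to overestimate the intrinsic difference, probably substantially, by an amount this design can't identify. We should examine patients before their first dose where feasible, or base the estimate on antipsychotic-naive patients, recognising that they may be less ill. Recording dose, anticholinergics and extrapyramidal ratings helps with sensitivity analyses, but adjustment can also remove genuine illness-related signs.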